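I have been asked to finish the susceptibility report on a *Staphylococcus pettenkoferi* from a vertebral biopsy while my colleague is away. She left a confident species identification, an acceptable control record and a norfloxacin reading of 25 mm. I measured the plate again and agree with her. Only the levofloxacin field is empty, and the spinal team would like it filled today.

I could enter "susceptible, increased exposure", since 25 mm clears the 17 mm screen. But what does this species normally give? It sits around 36 mm, so mine is some 11 mm short. Resistant isolates with *gyrA* and *parC* mutations can land just there. Remeasuring only told me that the diameter is right, and nothing about whether the cutoff fits.

I need a levofloxacin minimum inhibitory concentration, which I would consider for bone infection anyway. I will tell the team that the result is pending and set up broth microdilution. By EUCAST version 15, anything over 1 mg/L is resistant, while over 0.001 up to 1 mg/L earns the increased exposure category. If it reads resistant, I will confirm with a gradient strip and overrule the disc. If I cannot get it tested, I will enter "not determined" and explain.

I should not assume resistance, as the evidence is slight. For future isolates I will provisionally query zones under about 30 mm, then check that unvalidated figure against our own paired disc and dilution results.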